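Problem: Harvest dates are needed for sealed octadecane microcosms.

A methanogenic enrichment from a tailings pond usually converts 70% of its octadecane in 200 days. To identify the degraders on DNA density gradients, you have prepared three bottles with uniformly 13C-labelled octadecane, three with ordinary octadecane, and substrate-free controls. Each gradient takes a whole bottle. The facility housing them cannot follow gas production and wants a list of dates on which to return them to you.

Spread the labelled harvests over a later and wider window than the unlabelled ones, then compare bottles that have converted similar shares of their alkane.

Booking everything for day 200 looks safe because carbon kinetic isotope effects amount to a few percent. Yet methanogenic cultures can use fully labelled hexadecane many weeks late, however reproducible their unlabelled record. If octadecane behaves likewise, that date will give you little heavy DNA and a control at a different growth stage.

1. Set T to the usual time to your target, here 200 days. Reserve incubator space for about 2T, or 400 days.
2. Request unlabelled bottles at 0.9T, T and 1.15T, which are days 180, 200 and 230.
3. Request labelled bottles at 1.05T, 1.4T and 1.7T, which are days 210, 280 and 340. The earliest protects you if there is no lag. Accept the loss of same-day replicates.
4. Before extracting, measure methane or remaining octadecane in every bottle. For conversion, subtract substrate-free methane and divide by the theoretical yield of 13.75 moles per mole of octadecane supplied.
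5. Pair labelled and unlabelled bottles with the closest conversions, whatever their ages.
6. Accept a candidate degrader only if it is enriched in heavy fractions relative to that partner. Be wary of bottles at the plateau, where cross-feeding may have spread the label.

If gas monitoring becomes available, drop the dates and take each treatment as it reaches 70%.

The evidence for the lag is limited, comes from hexadecane, and does not reveal a cause. For octadecane it is a risk to plan around, and the multipliers are judgements. Replace them once you have your own labelled timings, and use a common date if the two curves prove to coincide.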